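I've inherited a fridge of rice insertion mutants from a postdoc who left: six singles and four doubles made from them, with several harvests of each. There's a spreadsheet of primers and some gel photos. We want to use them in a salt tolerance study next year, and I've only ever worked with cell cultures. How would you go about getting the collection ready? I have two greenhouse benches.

I'd aim for one verified, fresh seed stock per line. Catalogue every packet, keep harvests separate, and ask the postdoc for pedigrees and the parent cultivar. Check your transgenic containment rules, too.

Let packets warm before opening, then germinate 20 seeds from each line's newest harvest at 28 to 30°C, trying older harvests if necessary. Genotype about eight seedlings for insertion and wild-type alleles, covering both loci in doubles, and sequence each junction once.

Grow four confirmed homozygotes per line at about 28°C in bright light, alongside the cultivar and any wild-type siblings, which help control for tissue culture mutations. Check transcript loss by RT-PCR, bag panicles and harvest plants individually.

Allow five to six months, with short days if flowering stalls. Then break dormancy and pilot wild-type seedlings at 50 to 150 mM NaCl.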